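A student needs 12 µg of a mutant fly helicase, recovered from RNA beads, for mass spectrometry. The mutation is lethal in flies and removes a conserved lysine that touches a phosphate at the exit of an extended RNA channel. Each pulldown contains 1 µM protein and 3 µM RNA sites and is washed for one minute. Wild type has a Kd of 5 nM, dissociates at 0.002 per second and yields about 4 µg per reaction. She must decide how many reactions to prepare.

**1. Does lethality justify scaling up tenfold?**

No. Recovery depends on the surviving contacts and the assay concentrations, whereas lethality could reflect another function, such as partner binding. Most of this channel is intact. For protein P and sites R, set S = P + R + Kd and calculate f = [S − sqrt(S² − 4PR)]/(2P). Even at a Kd of 50 nM, about 98% of the protein binds.

**2. How many reactions should she plan once washing is included?**

She should plan about four. Without rebinding, retention is exp(−koff × t), for dissociation rate koff and wash time t. Wild type retains 89%, and a mutant leaving twice as fast retains 79%. That predicts roughly 3.5 µg per reaction.

**3. What should she verify before committing her material?**

She should measure recovery relative to input in one pilot reaction, because evidence for near-normal recovery is slim and varies among laboratories. Misfolding or much faster dissociation would raise the number needed. Any claim about affinity would additionally require a titration.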